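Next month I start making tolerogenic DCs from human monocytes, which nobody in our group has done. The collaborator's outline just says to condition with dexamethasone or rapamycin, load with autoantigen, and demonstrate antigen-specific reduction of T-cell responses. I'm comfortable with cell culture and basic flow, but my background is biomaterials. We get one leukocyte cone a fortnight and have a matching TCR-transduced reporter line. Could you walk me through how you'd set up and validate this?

I'd start with dexamethasone, which gives a more consistent phenotype than rapamycin, and spend the first cone on differentiation and antigen titration. Check donor HLA first, since your TCR needs the right allele.

- Isolate CD14 monocytes with beads, freezing spares and the negative fraction. Culture at 1 million/ml in RPMI with 10% FBS and 50 ng/ml each of GM-CSF and IL-4.
- On day 3, refresh cytokines and add 100 nM dexamethasone. Keep untreated cells for immature and mature controls.
- On day 6, add antigen and 100 ng/ml LPS for 24 hours, maintaining dexamethasone. Resisting maturation is the key test.
- On day 7, expect lower CD83, CD86 and IL-12p70 than mature controls, with more IL-10. Retained CD14 is normal.
- Wash three times to prevent drug carryover, then coculture overnight at one viable DC per five reporters. Include no-antigen and irrelevant-antigen wells.

A weaker reporter signal only shows poorer stimulation, and Jurkat reporters can miss costimulatory differences. For antigen-specific tolerance, culture primary T cells (ideally TCR-transduced) with your DCs for a week, rest them, then rechallenge with mature DCs. The autoantigen response should fall while an unrelated recall response survives, across at least three donors.

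If suppression is weak, add 1 nM calcitriol alongside dexamethasone.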